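A chemist who detects chlorine through its reaction with lead-containing ions would naturally assume that fewer ions mean proportionally less signal. Yet phosphorus depletes those ions more than it weakens the signal, probably because the lead phosphate ions formed still react. Divide by the original ions remaining, and you overestimate chlorine.

Immunologists meet something similar when they judge mutant B cells against normal ones in the same mouse. A vigorous mutant can slow its neighbours' division, so the gap exaggerates its own gain. In both cases, the yardstick responds in a way the calculation ignores.

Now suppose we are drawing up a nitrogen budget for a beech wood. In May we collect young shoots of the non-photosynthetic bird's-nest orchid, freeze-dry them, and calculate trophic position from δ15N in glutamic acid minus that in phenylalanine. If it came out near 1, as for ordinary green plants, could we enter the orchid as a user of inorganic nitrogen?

We are again measuring against something assumed to behave, and any movement in it gets charged to the quantity we care about. Phenylalanine is our counterpart to the lead ions and the normal cells. It hardly changes in animals, but in fungus-fed plants, on the limited evidence available, it stands 11–20‰ above the fungus while glutamic acid barely shifts. Those other references fell and inflated the answer. This one rises and erases the fungal signal, so we could put the orchid in the wrong column.

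A value near 1 therefore cannot establish inorganic nutrition. Collect several autotrophs beside the orchid in replicate 2 × 2 m plots, along with its fungus, and compare each amino acid separately. Count fungal organic nitrogen as supported if both are clearly enriched over the autotrophs, and phenylalanine exceeds its fungal value by more than glutamic acid does.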